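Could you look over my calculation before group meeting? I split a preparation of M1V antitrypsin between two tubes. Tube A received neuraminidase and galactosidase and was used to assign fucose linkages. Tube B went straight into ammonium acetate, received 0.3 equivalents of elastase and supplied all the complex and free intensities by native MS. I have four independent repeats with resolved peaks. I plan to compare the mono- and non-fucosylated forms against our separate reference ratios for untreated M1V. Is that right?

Merging your two references just because glycosidases appear in the protocol would hide a real difference between the glycoforms. Your planned comparison is right.

A shared reference becomes appropriate when M1V loses its sialic acids before meeting elastase. Core fucose then stays attached but stops favoring the complex, probably because its influence depends on the ends of the glycan arms. All your binding intensities come from tube B, which was never digested. It is in the same state as your reference material, and tube A contributes only structural information.

Go ahead and pair tube B peaks that differ by a single fucose, 146 Da, with the same sialic acid count. Divide complex intensity by free intensity to obtain R for each, and compare each R with its own reference at the same elastase dose. Then report R(monofucosylated)/R(non-fucosylated), with its uncertainty across the four repeats. A value above one is expected for sialylated M1V. Present it as relative complex formation, since these intensities do not give an equilibrium binding constant.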